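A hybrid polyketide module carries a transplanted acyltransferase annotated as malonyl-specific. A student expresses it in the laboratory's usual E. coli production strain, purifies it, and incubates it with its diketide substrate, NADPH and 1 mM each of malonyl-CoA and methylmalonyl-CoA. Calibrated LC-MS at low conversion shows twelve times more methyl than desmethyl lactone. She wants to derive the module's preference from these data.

Each product forms at a rate proportional to its extender's concentration times the module's efficiency with that extender. Dividing the rates gives desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is selectivity.

Inside propionate-fed E. coli, scarce malonyl-CoA makes the concentration term small and can conceal a malonyl preference. Here, however, purified enzyme received equal concentrations, which barely change at low conversion. That term is one, so S ≈ 1/12. She can read the ratio directly and report that the whole module favours methylmalonyl-CoA about twelvefold under these conditions.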